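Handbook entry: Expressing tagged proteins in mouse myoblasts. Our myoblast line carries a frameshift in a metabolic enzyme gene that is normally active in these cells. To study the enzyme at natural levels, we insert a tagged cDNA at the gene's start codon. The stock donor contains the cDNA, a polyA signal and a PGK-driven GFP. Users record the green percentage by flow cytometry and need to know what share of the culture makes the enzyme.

1. Do not equate green with expressing. A downstream promoter may suppress the native one despite the polyA, leaving bright cells with essentially no enzyme.
2. Build cDNA without its stop codon, then P2A, GFP, WPRE and polyA. With no internal promoter, GFP depends on translation of the cDNA.
3. Stain for the enzyme, subtracting the background in unedited cells. Divide the stained fraction by the green fraction, and trust GFP only near one.
4. Test each new locus, because evidence for this failure is narrow and some loci tolerate both cassettes.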